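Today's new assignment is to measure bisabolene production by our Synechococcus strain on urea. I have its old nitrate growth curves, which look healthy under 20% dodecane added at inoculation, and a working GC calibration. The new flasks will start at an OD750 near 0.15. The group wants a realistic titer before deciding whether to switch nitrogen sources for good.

Those curves only establish solvent tolerance on nitrate. Dilute cyanobacteria on urea can be inhibited by an overlay they otherwise tolerate, and a stunted start can forfeit more product than the first days of trapping collect. That behaviour is known from Cyanothece PCC 7425 and its mechanism is unclear, so I need to check our strain.

I'll wash the cells twice in nitrate-free medium and set up triplicates with dodecane at inoculation, dodecane at 72 hours and no dodecane. A parallel set gets equal nitrogen as nitrate, at 2 mM for every 1 mM urea. Within each medium, I'll divide overlaid growth by overlay-free growth. A ratio well below one implicates the solvent, whereas slow growth with a ratio near one points to the medium.

For titer, I'll multiply the overlay concentration by its remaining volume, add the bisabolene withdrawn in earlier samples and divide by culture volume. That number decides the timing. If immediate addition leaves growth intact, I'll keep it. If even the delayed flasks struggle, I'll try a longer wait or a heavier inoculum.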